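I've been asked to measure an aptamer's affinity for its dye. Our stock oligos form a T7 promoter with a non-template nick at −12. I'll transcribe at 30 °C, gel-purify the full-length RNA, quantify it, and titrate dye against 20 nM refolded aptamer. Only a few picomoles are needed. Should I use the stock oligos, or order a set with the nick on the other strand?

This promoter is pieced together, and a site broken on one strand needn't work as well as the same site broken on the other. With T7 at this temperature, a template nick at −12 is nearly as fast as an intact promoter, while my arrangement takes about twice as long to drive a response. I may well get RNA more slowly.

To mislead me, though, production rate would have to reach the measurement, as it does when transcription drives a reporter in the same tube. Here I isolate the RNA and set its concentration myself. Its affinity can't depend on how quickly it was made, and I need very little.

I'll use the stock oligos, transcribe and purify as usual, and fit the binding curve.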